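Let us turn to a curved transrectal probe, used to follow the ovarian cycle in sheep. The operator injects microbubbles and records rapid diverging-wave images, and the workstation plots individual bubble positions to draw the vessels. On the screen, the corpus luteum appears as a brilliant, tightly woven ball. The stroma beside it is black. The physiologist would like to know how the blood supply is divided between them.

Before you explain that blackness biologically, ask how many peaks the workstation may keep from each frame. Suppose it allows 120 and you expect 80 bubbles. Are you safe? You are not, because it ranks by brightness, and tissue residue and noise enter the ranking alongside luteal bubbles. Stromal bubbles may miss the cut every time.

That account is likely rather than proven, so test it. If frames are filling their allowance, switch it off, touch nothing else, and rebuild the image. Now compare the stroma with the fluid inside a large follicle, which has no vessels. If a connected network appears only in the stroma, your software had hidden it.

You will also see dots in the follicle, which warn you against measuring this version. Go back, correct motion, filter out tissue, and subtract the standard deviation of intensity in representative follicular fluid. Then separate flow directions, localize freely and keep persistent tracks. Compare the two tissues once the follicle is nearly clear and the counts are reasonable by themselves.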